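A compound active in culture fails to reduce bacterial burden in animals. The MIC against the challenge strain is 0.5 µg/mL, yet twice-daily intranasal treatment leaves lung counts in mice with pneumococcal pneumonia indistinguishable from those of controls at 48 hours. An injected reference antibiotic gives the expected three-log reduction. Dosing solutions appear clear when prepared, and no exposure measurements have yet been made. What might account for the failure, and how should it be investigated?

Inadequate exposure at the infection site is the likeliest explanation, so measure lung concentrations before repeating the efficacy study. The main possibilities, in order, are these:

1. The compound clears quickly, as many small molecules leave the lung within an hour. Sample plasma, lavage fluid and lung from infected mice at about 5 minutes and 0.5, 2, 6 and 12 hours. Brief coverage above the MIC calls for more frequent dosing or slower release.
2. The dose misses the infected lung. Small volumes in awake mice stay largely in the nose, so use 40 to 50 µL under anaesthesia and check distribution with dye. Low initial lung levels favour switching to intratracheal delivery, although consolidated regions may remain inaccessible.
3. Surfactant or protein neutralises it. Repeat the MIC with 1 to 5% pulmonary surfactant and, separately, serum or albumin. A shift of fourfold or more suggests that higher exposure or another analogue is needed.
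4. It precipitates or degrades after dosing, despite a clear starting solution. Incubate it in lavage fluid at 37°C, centrifuge and assay, then reformulate if necessary.

Run the MIC shifts first because they take only a day. If free exposure proves adequate, check killing kinetics and the MIC of recovered bacteria. If airway delivery remains poor, try systemic dosing.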